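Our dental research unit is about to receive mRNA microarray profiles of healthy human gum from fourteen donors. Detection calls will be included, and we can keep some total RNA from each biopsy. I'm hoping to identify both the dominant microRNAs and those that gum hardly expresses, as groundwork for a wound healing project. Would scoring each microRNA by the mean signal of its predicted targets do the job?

A single score running from plentiful to absent is the natural choice, but it assumes that high targets are as informative as low ones. On mouse tissue arrays, microRNAs with raised targets show no detectable shortage compared with those whose targets are unshifted, and human tissues appear to behave similarly. Lowered targets do identify more abundant microRNAs on average in both species, except in heart. I would build your plan around those.

Start with genes called present and TargetScan conserved seed predictions. Combine microRNAs that share a seed, keeping families with more than 50 expressed targets. Your background is every expressed predicted target.

Give a family one vote for lowering at p < 0.1 in a one-sided Wilcoxon rank sum test on log signals, and another for the same in a Welch t-test. Award a third to an equivalent number of families with the highest ratio of targets below the background median to targets above it. Shortlist those with at least two votes.

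Expect omissions and false leads. Use your saved RNA for RT-PCR of individual members of the key families, and of anything you hope to describe as hardly expressed.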